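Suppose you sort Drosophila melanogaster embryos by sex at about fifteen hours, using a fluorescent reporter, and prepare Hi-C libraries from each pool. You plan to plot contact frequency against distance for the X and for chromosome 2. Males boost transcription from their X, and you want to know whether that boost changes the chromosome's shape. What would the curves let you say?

These curves come from ligating pieces of DNA that lay close together in the nucleus. In a fly, homologs lie side by side, so chromosome 2 and the female X are captured as pairs. The male X is captured alone. Its contacts fall off more slowly, by about 0.1 in log-log slope.

Now, you will want to downsample to equal coverage, and you should. The gap will survive. Does that prove the boost did it? No, because throwing away female reads doesn't pull female chromosomes apart. The missing partner is a likely contributor, although compensation might still account for most or all of the gap.

So split the chromatin into active and inactive, since active chromatin decays more slowly even when paired. Within each class, regress log median contact on log distance from 50 to 375 kb, and compare the male X with both paired references. Expect even its quiet regions to be shallower. To learn why, make your next experiment one that changes a single thing: disable compensation in males, whose X stays unpaired, and measure again.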